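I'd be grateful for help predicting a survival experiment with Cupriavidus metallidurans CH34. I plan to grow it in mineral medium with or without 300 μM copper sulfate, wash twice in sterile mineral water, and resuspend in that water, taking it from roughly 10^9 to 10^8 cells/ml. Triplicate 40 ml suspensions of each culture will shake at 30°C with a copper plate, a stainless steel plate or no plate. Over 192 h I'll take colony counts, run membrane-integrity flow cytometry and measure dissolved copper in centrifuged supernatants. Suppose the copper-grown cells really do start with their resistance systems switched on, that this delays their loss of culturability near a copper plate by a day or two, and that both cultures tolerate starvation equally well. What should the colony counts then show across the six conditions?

The four steel and no-plate curves should roughly overlap, staying near 10^8 CFU/ml or declining slowly together. Both copper-plate curves should fall well below them, with the copper-grown cells falling a day or two later. The gap will be clearest during the decline and may close if both reach the detection limit, so sample at least daily.

The plate continually releases toxic copper ions, and pre-induced resistance buys time against them. Steel releases little that is toxic, leaving starvation, which both cultures tolerate equally. Copper carried over from the growth medium should not disturb this pattern, because two washes and a tenfold dilution leave roughly submicromolar amounts in the liquid.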